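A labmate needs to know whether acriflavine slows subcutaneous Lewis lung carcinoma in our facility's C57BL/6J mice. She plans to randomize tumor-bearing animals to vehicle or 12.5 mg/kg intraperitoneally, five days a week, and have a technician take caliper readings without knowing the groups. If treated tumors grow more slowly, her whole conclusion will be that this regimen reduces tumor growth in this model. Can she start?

Yes, her design supports that conclusion. Trouble comes when acriflavine is used to explain the immune effects of Ago2 deletion. The two slow these tumors similarly, but infiltration goes down with the drug and up with deletion, and the drug alone keeps its benefit without adaptive immunity. Outcomes are not uniform across labs, so a claim of shared mechanism calls for local leukocyte counts and a growth comparison in Rag2-deficient mice.

She is claiming only slower growth. A randomized, blinded comparison with vehicle establishes that by whatever route the drug acts, so extra strains and immune profiling would use animals without changing her answer.

She should fix the group sizes, analysis and humane endpoints beforehand, inject both groups on the same schedule and monitor body weight. The technician should measure tumors two or three times weekly, taking volume as half of length times width squared. She can then compare the growth curves, accounting for repeated readings from each mouse, and report the effect with its confidence interval. I would approve the plan as written.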